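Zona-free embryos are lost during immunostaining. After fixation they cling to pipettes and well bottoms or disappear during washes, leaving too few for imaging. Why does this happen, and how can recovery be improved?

The likeliest cause is washing in buffer without protein or polymer. The zona normally provides a nonstick coat, and without it embryos adhere readily to glass and plastic. Once fixed, they are also nearly transparent and easily aspirated unnoticed.

1. Add 0.1% PVA or PVP to the fixative and washes, and use 1 to 3% BSA with 0.1% Tween 20 for blocking and antibodies. Keep BSA out of the fixative, which crosslinks it.
2. Coat pipettes and dishes with 1% BSA before use. Choose untreated plastic, ideally round-bottomed wells, and a fire-polished pipette slightly wider than the embryos.
3. Move five to ten embryos at a time under a dissecting microscope instead of aspirating the wells. Keep them near the pipette tip and avoid bubbles, since they stick or rupture at air surfaces.
4. Limit washes to three per step, and use a humidified chamber so drops cannot dry.
5. Image in small drops under oil on a glass-bottomed dish, which avoids losses during mounting.

Count at every transfer in a trial with spare embryos to locate the loss. Free any stuck ones with a gentle stream of buffer, as scraping tears them. If recovery stays poor, attach the embryos to poly-L-lysine-coated glass in protein-free PBS and stain them in place, accepting some flattening.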